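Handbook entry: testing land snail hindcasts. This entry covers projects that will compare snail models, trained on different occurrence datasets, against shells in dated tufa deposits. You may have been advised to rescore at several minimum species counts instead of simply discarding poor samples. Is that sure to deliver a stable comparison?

No, snails are untested. In hartebeest hindcasts against Holocene African fossils, training-dataset differences survive filtering, while specificity, AUC and the true skill statistic fall and presence-focused scores tend to rise. Allow for a decline here.

1. Score all deposits, to establish a baseline.
2. Freeze predictions, so only the test set changes.
3. Rescore at rising minimum counts, stopping around five to ten species, because each step costs sites.
4. Record prevalence, which alone can lift precision.
5. Report every round, and claim only the model differences that persist throughout.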